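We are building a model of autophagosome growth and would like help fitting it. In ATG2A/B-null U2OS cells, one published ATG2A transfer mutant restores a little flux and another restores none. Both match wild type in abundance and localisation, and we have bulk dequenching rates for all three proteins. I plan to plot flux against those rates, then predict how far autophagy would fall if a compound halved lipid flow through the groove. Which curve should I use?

Hold off on fitting, because your prediction assumes that the mutations change only flow through the groove. ATG2A also tethers membranes. A weaker tether could lower both dequenching and flux while localising normally, giving a convincing curve that overstates the effect of blocking transfer alone.

1. Find out whether tethering has been measured for each mutant under relevant conditions. Evidence for defects in such mutants is thin, and their importance in cells is unknown, so assume nothing either way.
2. Where data are missing, measure fluorescent liposome capture by bead-bound membranes. Run each purified mutant beside wild type, from zero protein up through subsaturating concentrations.
3. Measure transfer on those beads with matched lipids, vesicle sizes and partners. To allow for bound donor, calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, then divide by R without protein. Values above one indicate dequenching beyond binding.

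Use only mutants with intact tethering to inform the transfer term. If neither qualifies, these data cannot predict the effect of a transfer-selective compound, whichever curve you choose.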